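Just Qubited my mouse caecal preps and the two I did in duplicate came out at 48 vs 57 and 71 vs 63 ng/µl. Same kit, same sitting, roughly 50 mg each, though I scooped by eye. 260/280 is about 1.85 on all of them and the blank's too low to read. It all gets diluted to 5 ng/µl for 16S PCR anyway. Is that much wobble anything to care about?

No, that's normal. The duplicates differ by about 17% and 12%, and scooping by eye can easily account for that: 50 mg versus 59 mg would explain the bigger gap by itself. Caecal contents also vary in water and fibre, and elution and Qubit pipetting each add a few percent.

A 260/280 of 1.85 is right for clean DNA, and an unreadable blank means no gross contamination. Yield differences this small shouldn't matter for relative abundances, especially with the input normalised, so there's no need to re-extract. Weighing would only be needed for absolute measures, such as 16S copies per gram.

Each prep can just be diluted from its own reading. For 5 ng/µl, 5 µl of DNA goes into 43, 52, 66 and 58 µl of 10 mM Tris or PCR-grade water for the 48, 57, 71 and 63 ng/µl preps respectively. The same shortcut works for the rest: with 5 µl of DNA, the diluent volume is the concentration minus five.

The blank should go into the PCR undiluted and be sequenced, since PCR picks up far less DNA than the Qubit can. If there are spare wells, carrying both duplicate pairs through gives a handy measure of technical variation.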